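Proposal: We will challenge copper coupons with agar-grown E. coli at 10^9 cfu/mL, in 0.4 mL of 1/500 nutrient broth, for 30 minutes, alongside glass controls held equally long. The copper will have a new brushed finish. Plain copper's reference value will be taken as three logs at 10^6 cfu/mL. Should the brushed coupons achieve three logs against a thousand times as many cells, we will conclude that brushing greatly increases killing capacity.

Review: Some readers will ask about starvation in such dilute medium, but the time-matched glass controls account for that.

My concern is the idea of a capacity, applied to something that isn't spent during the test. Killing the same fraction of a far larger population is impressive for an agent in limited supply. When the agent keeps arriving, each cell may face about the same risk however many neighbours it has.

The proposal tacitly assumes that plain copper would be swamped at 10^9 cfu/mL. A binding estimate might well agree, predicting under one log. Yet the metal probably renews its ions and also kills by contact, so the authors could credit brushing with what any copper coupon would have done.

Plain copper can give an approximately constant log reduction of agar-grown E. coli over 10^5 to 10^9 cfu/mL. Three logs at the higher load would therefore not demonstrate an improvement. The support for this constancy is limited and other groups' results are mixed, so the authors should measure it themselves.

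I ask for both finishes at 10^5, 10^7 and 10^9 cfu/mL in the same runs, with at least three independent cultures. A reference value is inadequate when means can drift by about a log between experiments. Contact time and pre-culture matter more than density and must stay fixed, particularly as growing the large inoculum in broth would make it harder to kill. A benefit should be claimed only if brushed copper beats plain copper at the same density.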